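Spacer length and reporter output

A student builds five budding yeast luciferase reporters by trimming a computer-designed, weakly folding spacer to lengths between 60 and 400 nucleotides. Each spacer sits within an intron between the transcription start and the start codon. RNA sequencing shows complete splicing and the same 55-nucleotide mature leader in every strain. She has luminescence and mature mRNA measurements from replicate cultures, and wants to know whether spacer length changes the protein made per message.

Divide luminescence by mature mRNA for each culture, and compare the constructs as they stand. Express each ratio relative to the mean for the shortest spacer, then plot it against length with confidence intervals from the independent cultures. Plot mRNA abundance separately, since an intron can influence how much message accumulates.

A trimmed, weakly folding sequence needs more care when it remains in the leader that ribosomes scan. Selection against base pairing can enrich short cytosine-rich motifs reported to repress yeast initiation. Longer versions then carry more copies, making a modest length cost look severalfold larger. Trimming at the cap end may also change ribosome recruitment. Such experiments call for excluding the motifs and fixing roughly the first 45 nucleotides.

Here, splicing removes the spacer before translation. Ribosomes encounter an identical leader in all five strains, so neither its motif count nor its cap-proximal sequence varies, and no redesign is needed. Report the result as a comparison of intron spacers. It carries no information about scanning distance, which never changed.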